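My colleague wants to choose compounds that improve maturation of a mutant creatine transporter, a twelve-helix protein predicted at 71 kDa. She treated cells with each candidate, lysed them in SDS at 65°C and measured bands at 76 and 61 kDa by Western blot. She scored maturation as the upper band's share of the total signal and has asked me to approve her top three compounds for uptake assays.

Scoring the upper band as mature is customary, but it may rank compounds by aggregation. Direct SDS lysis at even 65°C can put most of a transporter into a crisp aggregate about 25% above the glycosylated monomer, which itself can run below prediction.

Before approving, I would request adjacent lanes comparing her lysate with membranes from the same cells, solubilized overnight at 4°C in 1% dodecyl maltoside, cleared, and left overnight in reducing SDS buffer at room temperature. If 76 fades while 61 strengthens, her score probably reflects handling, and the ranking needs repeating with gentle extracts.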